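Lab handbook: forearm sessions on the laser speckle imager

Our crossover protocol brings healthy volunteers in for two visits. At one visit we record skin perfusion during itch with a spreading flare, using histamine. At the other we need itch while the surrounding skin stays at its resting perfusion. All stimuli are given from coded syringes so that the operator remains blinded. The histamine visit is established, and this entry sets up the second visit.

The usual choice is cowhage, made into an extract for the syringe. However, cowhage is nearly flare-free only on spicules. Injection enlarges the flare roughly tenfold, probably by reaching deeper mechano-insensitive C-fibres, whichever imager is watching.

1. Fill the syringes with β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in sterile synthetic interstitial fluid at pH 7.4. Both cause itch while largely sparing those fibres. Never use the far stronger spicule-loading solutions.
2. Inject 50 µL intracutaneously, with a separate vehicle site and at least 10 minutes between injections. Vehicle shows what the needle and fluid do alone.
3. Save images at baseline, 1.5 and 3.5 minutes. Rate itch and pain separately every 10 seconds for 6 minutes, because a quiet image does not prove itch.
4. Multiply the pixels exceeding baseline noise by the pixel area, and keep the larger result. Small local redness after BAM8-22 is acceptable.
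5. Pilot a flare cutoff of about 1 cm² against vehicle and histamine, because the evidence is limited and comes from laser Doppler imaging.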